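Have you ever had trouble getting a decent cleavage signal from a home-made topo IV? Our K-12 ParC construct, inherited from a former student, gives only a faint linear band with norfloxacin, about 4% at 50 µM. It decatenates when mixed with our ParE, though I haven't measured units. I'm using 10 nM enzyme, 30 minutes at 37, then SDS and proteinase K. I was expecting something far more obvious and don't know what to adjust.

Too little active enzyme is my best bet. Decatenation is catalytic, but each linear molecule needs its own trapped enzyme, so a partly active prep can decatenate well and cleave poorly.

Preincubate equimolar ParC and ParE on ice for 20 minutes, then titrate 10 to 200 nM tetramer against about 5 nM plasmid, with and without norfloxacin. Use 6 to 10 mM magnesium and keep salt from the protein stocks low. Add SDS while warm and before any EDTA, which allows resealing.

If the signal stays weak, try fresh 10 µM ciprofloxacin to check the drug, then extra ParE in case it is limiting. Failing that, compare with commercial enzyme and sequence the inherited construct, especially codons 80 and 84, where substitutions cause quinolone resistance while preserving decatenation.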